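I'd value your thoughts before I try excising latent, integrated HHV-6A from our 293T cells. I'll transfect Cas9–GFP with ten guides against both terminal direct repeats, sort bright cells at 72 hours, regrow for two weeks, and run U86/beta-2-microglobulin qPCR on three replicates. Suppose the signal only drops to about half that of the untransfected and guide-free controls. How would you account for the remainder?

I start with what the assay counts, which is U86 templates per cellular reference copy, wherever those templates sit. U86 lies in the unique region between the repeats, so it persists if the repeats are cut and repaired in place. If nothing had been removed, I would expect a ratio near the controls. A halving therefore suggests real loss.

Could the remainder be excised DNA that is still hanging around? At 72 hours it could, but two weeks allows roughly ten or more doublings, diluting nonreplicating fragments or circles about a thousandfold. They would have to replicate or reintegrate to supply half the original signal. The T antigen in 293T cells maintains DNA with an SV40 origin, which HHV-6A itself lacks.

Could cutting or sorting reactivate the virus? A few cells making thousands of genomes would be enough to matter, so I can't dismiss that on numbers alone. However, 293T cells support productive HHV-6A replication poorly, the guides attack the repeats needed for packaging, and cells replicating virus would tend to drop out during regrowth. A brief stress two weeks earlier is an unlikely source of this much signal.

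Incomplete editing needs no special assumptions. Bright GFP shows delivery, but breaks can be rejoined before the viral segment is lost, leaving indels that prevent recutting. Ten guides improve the odds without guaranteeing removal, and less damaged cells may regrow faster.

So I would attribute the remainder mainly to viral genomes that are still integrated, probably often with scarred repeats, with about half the copies removed from the population. That means about half the cells are cleared only if each began with one copy. I would isolate clones and run U86 digital PCR, expecting negative clones alongside positive ones, then sequence the guide sites and confirm retained integration by FISH. U86-negative clones may still carry a residual repeat, so I would check for that too.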